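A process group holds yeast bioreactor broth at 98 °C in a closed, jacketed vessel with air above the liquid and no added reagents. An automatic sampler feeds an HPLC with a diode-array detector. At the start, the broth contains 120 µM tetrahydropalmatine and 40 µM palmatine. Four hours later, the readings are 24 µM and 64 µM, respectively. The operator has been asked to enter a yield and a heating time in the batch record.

A quick entry of "finished at four hours, remainder degraded" would probably write off much of the attainable palmatine.

**Question 1. What do the readings establish?**

Let S0 and P0 be the starting molar concentrations of substrate and product, and S and P the later ones. Consumption is 1 − S/S0, or 80%. Net yield is (P − P0)/S0, or 20%. Forgetting the palmatine already present would inflate that to 53%. The unaccounted pool is S0 − S − (P − P0), or 72 µM. Nothing yet shows that this material has been destroyed.

**Question 2. Can more than another 24 µM of palmatine form?**

Yes, it can. The full oxidation removes four electrons, whereas the first chemical step is enough to remove a molecule from the substrate peak, whichever detector is used. Much of the pool probably consists of intermediates that convert slowly. Continuing to about 36 hours can increase newly formed product around fourfold. Final net yields run from roughly a third to 80% across labs and broths, so the operator has to measure this one.

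**Question 3. How should the operator obtain the two entries?**

The operator should calibrate palmatine up to S0 + P0, which is 160 µM, and take replicate samples at 0, 4, 12, 24, 36 and 48 hours. Withdrawals should be small enough to keep the headspace consistent. Heating is complete when palmatine stops rising beyond replicate error across many hours, since readings an hour apart can conceal a slow climb. That time and its net yield go into the record, and any deficit left then counts as loss.

The intermediate explanation is inferred, but it can be checked without a mass spectrometer by seeing whether late palmatine gains exceed substrate losses over the same interval. A change of vessel, aeration, medium or temperature calls for a fresh time course.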